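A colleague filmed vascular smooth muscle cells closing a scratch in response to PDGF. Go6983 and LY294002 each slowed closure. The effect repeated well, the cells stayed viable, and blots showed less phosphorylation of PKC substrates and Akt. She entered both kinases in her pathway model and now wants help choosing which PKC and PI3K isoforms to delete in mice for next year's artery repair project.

Choosing mice is premature. Both drugs reportedly affect L-type calcium channels, so one shared off-target could explain both hits. Her repeats, viability checks and blots would look the same either way, because a drug can inhibit its kinase while stopping migration elsewhere. She should first try unrelated inhibitors, such as replenished wortmannin and a PKC pseudosubstrate, confirming that they work. Alongside, she should test activators such as PMA alone, and block the channel with nifedipine and diltiazem separately. A kinase justifies a mouse line only when independent perturbations agree that migration needs it.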